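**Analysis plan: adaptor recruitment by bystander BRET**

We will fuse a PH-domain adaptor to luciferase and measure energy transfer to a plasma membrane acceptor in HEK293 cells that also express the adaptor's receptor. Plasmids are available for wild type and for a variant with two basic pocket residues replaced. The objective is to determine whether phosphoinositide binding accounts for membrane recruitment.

The primary comparison will include each single substitution as well as wild type and the double, since a low signal from the double cannot identify which interaction failed.

The precedent is the TKS5 PX domain, whose standard double mutant removes two activities. R42A eliminates lipid-strip binding but, under MT1-MMP overexpression, leaves MT1-MMP association and most endosomal recruitment. R93A leaves most strip binding and eliminates the other two. That pattern is not established for PH domains, so we will test ours.

For all four constructs, we will tabulate BRET at matched adaptor, acceptor and receptor expression, lipid binding by the purified domain, and receptor co-immunoprecipitation with both the whole adaptor and the domain alone. We will also record wild-type BRET during acute lipid depletion versus vehicle, and compare intact with tailless receptor in receptor-null cells.

A variant that binds lipid without reaching the membrane will direct us to a protein partner. We will report joint control by lipid and receptor only if the single mutants, depletion and truncation agree.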